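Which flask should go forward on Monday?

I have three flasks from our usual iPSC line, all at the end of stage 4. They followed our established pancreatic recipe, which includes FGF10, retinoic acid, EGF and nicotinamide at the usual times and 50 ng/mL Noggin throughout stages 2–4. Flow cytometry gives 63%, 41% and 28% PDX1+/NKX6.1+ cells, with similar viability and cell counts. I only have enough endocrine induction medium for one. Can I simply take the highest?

Your cells had Noggin from stage 2 right through stage 4, and that makes the ordinary reading reasonable. Take the 63% flask.

Double-positive counts can be deceptive when progenitors are made without a BMP inhibitor. In that setting, the counted cells may themselves express CDX2 and other intestinal genes, then produce very little C-peptide, even when premature endocrine cells were rare. You would then want to know what proportion of PDX1+/NKX6.1+ cells also stained for CDX2. A short stage 2 pulse of LDN193189 would also give me pause, because it can bring CDX2 down without the endocrine benefit of continuous Noggin.

Neither circumstance describes your flasks. You already use sustained inhibition, and you are choosing among cultures of a familiar line on an unchanged recipe. I would not delay induction for another stain.

Check that your gates sit properly against the negative control, start on Monday, and record C-peptide/NKX6.1 at the end as you normally would. With comparable counts and viability, that flask supplies the most progenitors.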